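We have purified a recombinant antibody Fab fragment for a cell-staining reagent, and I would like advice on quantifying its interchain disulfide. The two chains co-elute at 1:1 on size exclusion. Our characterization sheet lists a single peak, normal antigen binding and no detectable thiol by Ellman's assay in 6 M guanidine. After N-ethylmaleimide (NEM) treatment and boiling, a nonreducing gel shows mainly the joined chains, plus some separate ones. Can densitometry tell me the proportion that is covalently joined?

Separate chains appear on such a gel either because they were held together noncovalently or because their bond broke during preparation. Breakage is a serious concern in disulfide isomerase complexes, where a free resolving cysteine beside the bond can escape NEM, apparently by being buried, and attack as the protein unfolds.

That route needs a free thiol. Your Ellman's assay was done in guanidine, which exposes buried cysteines, and it found none. You can therefore use densitometry in the normal way.

Incubate the Fab with 20 mM NEM for 10 minutes at room temperature, add nonreducing SDS buffer and heat at 95°C for 5 minutes. Load an equal amount of fully reduced Fab, leaving empty lanes between them so that reductant cannot spread. Sum the two free-chain bands in each lane, keeping within the stain's linear range. The joined proportion is 1 − (nonreduced free-chain intensity ÷ reduced free-chain intensity). Average a few replicates and report that estimate. There is no need to make cysteine mutants.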